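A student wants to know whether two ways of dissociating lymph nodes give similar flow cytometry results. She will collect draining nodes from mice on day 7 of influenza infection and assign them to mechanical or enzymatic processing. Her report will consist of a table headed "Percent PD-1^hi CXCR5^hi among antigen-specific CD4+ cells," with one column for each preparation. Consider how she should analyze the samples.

1. When does this gate mislead?

It misleads when early cells are called germinal center (GC) Tfh cells, since it fills before GCs exist, with cells of intermediate Bcl6. Labs' findings differ, so that claim requires checking Bcl6 intensity early and at the GC peak, and confirming GCs.

2. Does her table make that claim?

No. It gives a gate frequency and says nothing about location or maturity.

3. How should she proceed?

She should apply the same ordinary PD-1/CXCR5 gate to both preparations and compare the percentages.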